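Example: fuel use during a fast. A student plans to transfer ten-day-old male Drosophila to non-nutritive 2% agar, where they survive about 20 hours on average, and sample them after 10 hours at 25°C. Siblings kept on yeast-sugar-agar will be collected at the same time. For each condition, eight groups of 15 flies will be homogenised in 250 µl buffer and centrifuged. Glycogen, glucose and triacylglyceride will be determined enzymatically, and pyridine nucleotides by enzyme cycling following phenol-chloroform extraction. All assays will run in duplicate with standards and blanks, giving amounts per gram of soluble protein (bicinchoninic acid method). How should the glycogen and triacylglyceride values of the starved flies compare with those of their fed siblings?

On plain agar, flies have water but must run on their reserves. Ten hours is about half of these flies' average survival time, so it is a substantial fast. Glycogen is drawn down early to maintain circulating sugar, while fat body triacylglyceride is broken down to supply fatty acids for oxidation. The fed siblings keep replenishing both stores.

Because the values are expressed per gram of soluble protein, we should consider whether fasting also changes that denominator. To hide the depletion, protein would have to fall proportionally as much as the fuels do. Most soluble protein is working cellular machinery, however, and is largely spared while reserves remain. As a rough illustration, if a store halved and protein fell by 10%, the measured value would be 56% of the fed value instead of 50%. This would slightly understate the loss without changing its direction.

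The starved flies should therefore have clearly less glycogen and less triacylglyceride per gram of soluble protein than their fed siblings, with glycogen probably showing the larger proportional fall.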